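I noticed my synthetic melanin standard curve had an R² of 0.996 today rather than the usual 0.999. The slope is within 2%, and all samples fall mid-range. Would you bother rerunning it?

No, I wouldn't rerun it. An R² of 0.996 is fine for a melanin assay, your slope agrees with previous runs, and mid-range is where the curve is most reliable. Just glance at the plot, and as long as the middle standards sit close to the line and the blank is about normal, use the data.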